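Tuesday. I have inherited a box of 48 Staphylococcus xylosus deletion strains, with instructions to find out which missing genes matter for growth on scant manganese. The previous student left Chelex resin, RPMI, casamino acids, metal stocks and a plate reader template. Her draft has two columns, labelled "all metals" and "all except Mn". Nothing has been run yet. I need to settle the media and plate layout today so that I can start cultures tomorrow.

I should withhold iron and zinc along with manganese, starting with the overnight cultures. Changing one metal looks tidy, but just 1 µM iron can rescue a manganese-sensitive mutant, and I would cross it off without knowing.

My base will be Chelex-treated RPMI with 1% casamino acids, supplemented only with 1 mM MgCl₂ and 100 µM CaCl₂. Overnights go 1:100 into five columns: base, manganese, iron, zinc, and all three, with each metal at 1 µM.

Will iron mask anything in this species? The evidence is too slim to assume so, but the iron column will tell me. My pilot should include a known sensitive mutant if I can get one, since wild type alone cannot show masking.

I will divide mutant by wild-type density, blank-corrected and before the plateau. Ratios below one that recover with manganese make my shortlist, even when iron works too.

With three metals missing, I still need separate proof of manganese specificity. I will check that calprotectin reproduces each defect and that its variant lacking manganese binding does not.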